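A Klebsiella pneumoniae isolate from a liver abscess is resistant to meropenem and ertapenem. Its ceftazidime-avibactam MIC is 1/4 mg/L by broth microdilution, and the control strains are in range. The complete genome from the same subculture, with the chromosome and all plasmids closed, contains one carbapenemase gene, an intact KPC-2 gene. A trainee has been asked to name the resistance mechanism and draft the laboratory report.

**Question 1. When can a susceptible ceftazidime-avibactam result mislead you about the mechanism, and does that apply here?**

It misleads when it is the only ground for excluding a metallo-β-lactamase (MBL). Avibactam does not inhibit these enzymes, but they need zinc, and some producers test susceptible at the zinc levels of standard media. Here, the complete genome of the tested subculture contains KPC-2 as its only carbapenemase gene. MBL genes have therefore already been looked for directly, and there is no such enzyme for the medium to conceal. The MIC can be read at face value.

**Question 2. Which mechanism explains the results?**

KPC-2 production explains them. First, accept the run, because the controls are in range. Next, compare the MIC of 1/4 mg/L with the susceptible breakpoint of ≤8/4 mg/L, which places the isolate well within the susceptible category. Finally, check that gene and phenotype agree. KPC-2 is a class A serine carbapenemase that hydrolyzes meropenem and ertapenem and is inhibited by avibactam, so it predicts exactly this pattern. Porin changes could raise the carbapenem MICs further, but they would not alter the assignment.

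**Question 3. What should the trainee do to finish the report?**

The trainee should identify the isolate as KPC-producing K. pneumoniae, list meropenem and ertapenem as resistant, and list ceftazidime-avibactam as susceptible with its MIC. The treating team and infection control should then be notified under the usual procedure for a carbapenemase producer. The susceptible result needs no warning, and there is no discrepancy to justify delaying it for more enzyme tests or experiments with added zinc. If the organism grows again during treatment, the new isolate should have its own susceptibility test, as usual.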